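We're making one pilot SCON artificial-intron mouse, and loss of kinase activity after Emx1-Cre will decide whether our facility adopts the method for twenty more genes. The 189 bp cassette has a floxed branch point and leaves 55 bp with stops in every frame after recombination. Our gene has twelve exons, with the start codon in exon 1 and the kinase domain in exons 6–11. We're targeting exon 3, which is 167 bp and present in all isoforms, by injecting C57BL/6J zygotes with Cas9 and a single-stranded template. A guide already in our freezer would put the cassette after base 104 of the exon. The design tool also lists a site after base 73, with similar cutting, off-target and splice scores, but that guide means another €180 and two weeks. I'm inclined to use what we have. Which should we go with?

Both sites put the stops in a shared exon, well upstream of the kinase domain and early enough that we'd expect nonsense-mediated decay. Restarting translation downstream is conceivable, but it hardly separates positions 31 bases apart. Skipping all of exon 3 removes 167 bases and shifts the frame either way. With similar design scores, the freezer guide looks fine so far.

However, our allele differs from wild type in having two small exons where there was one. Inserting after base 104 gives pieces of 104 and 63 bases, while inserting after base 73 gives 73 and 94. All are workable exon sizes, so we need to follow what happens after Cre. Removing the branch point disables the artificial intron's acceptor, but its donor remains. We intend the 55 bp remnant to stay in the message and stop translation. The spliceosome could instead join that surviving donor to exon 4, discarding both the stops and the second piece of exon 3.

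With the freezer guide, that would remove 63 bases, exactly 21 codons. We could get a stable message encoding a protein with its whole kinase domain, which might well be active. With the other guide, the same event removes 94 bases and shifts the frame, so we should lose the kinase whether the remnant is retained or spliced out. Similar splice scores don't address this, because they describe the junctions and not the reading frame of an alternative product.

Labs have had mixed results on this kind of skipping, so we can't say how often that splice would occur, or whether the shortened protein would work. But residual activity could make us reject the method for twenty genes because of one avoidable design choice, and €180 and two weeks are small beside remaking and breeding a mouse. I'm confident it is the safer design, so we should order the new guide and insert after base 73.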